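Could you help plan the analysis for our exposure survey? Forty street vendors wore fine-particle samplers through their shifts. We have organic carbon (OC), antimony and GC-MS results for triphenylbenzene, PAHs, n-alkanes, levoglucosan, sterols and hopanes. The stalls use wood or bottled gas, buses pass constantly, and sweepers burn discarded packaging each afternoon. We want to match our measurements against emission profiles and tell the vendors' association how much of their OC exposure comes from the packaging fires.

Use a chemical mass balance, and make sure bottled gas is among its sources. It looks dispensable because it emits little OC and has no tracer of its own. However, its particles can be very rich in PAHs. If it is missing, the solver may supply those PAHs by increasing waste smoke, accepting a poorer match to triphenylbenzene in exchange. Waste OC can grow by about half even when gas accounts for just a percent or two of the total.

1. Assemble profiles for waste, wood, vehicles, LPG and any other local sources. Natural gas can stand in for LPG. This is your base model.

2. Solve C_i = Σ_j F_ij S_j with uncertainty weighting, where C is the measured marker, F its ratio to OC in a source, and S that source's OC. Fit triphenylbenzene alongside PAHs, odd and even n-alkanes, and your other markers.

3. Assess minor sources by F_ij S_j/C_i, their share of each marker. Read the modified pseudo-inverse normalized matrix to learn what controls waste OC, watching benzo[ghi]perylene and the C30 and C32 alkanes.

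4. Look for profiles too similar to separate. If you exclude one, explain that its carbon may be unassigned or credited elsewhere.

5. Repeat the fit with gas removed and nothing else changed. Compare every contribution, the marker residuals, R² and χ². The last two may hardly move, and less unassigned OC is no reason to prefer this run. Modeled triphenylbenzene exceeding the measurement is a warning.

6. Restore gas, then substitute other waste and biomass profiles individually. These choices can also matter greatly. Check stigmastanol before using a dung profile.

7. Plot log triphenylbenzene against log antimony for qualitative support, expecting only moderate correlation.

Give the association the base estimate and its sensitivity range. The size of the gas effect rests on sparse ambient data, so let step 5 establish it for personal samples.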